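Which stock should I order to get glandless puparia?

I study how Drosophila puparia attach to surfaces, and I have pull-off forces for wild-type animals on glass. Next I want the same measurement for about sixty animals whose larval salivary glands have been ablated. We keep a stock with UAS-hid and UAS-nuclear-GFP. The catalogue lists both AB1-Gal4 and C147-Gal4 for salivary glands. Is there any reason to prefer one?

Order a GawB-derived hsp70-Gal4 line instead, and use it without heat shock. A third-chromosome insertion works, but check the construct, because other heat-shock drivers may differ. This one is constitutively active in the glands during all three instars.

Both of your candidates leave no surviving larvae when combined with hid, as do T155 and 34B. The likely explanation is expression in essential tissues that the catalogue omits. Losing the glands alone need not prevent pupariation on soft food.

First cross the new line to UAS-nuclear-GFP and check that only the glands glow in each instar. Then cross it to your hid and GFP stock. Rear at 25°C and keep all handling below 30°C, since heat stress can turn Gal4 on everywhere. Feed fresh paste made from roughly equal parts dry yeast and water, and keep it moist. Glands should be undetectable with hid and obvious in reporter-only controls.

Survival rates have not been established, so measure the fraction of hatchlings that pupariate in a pilot. Divide sixty by its lower confidence limit to get your minimum starting number.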